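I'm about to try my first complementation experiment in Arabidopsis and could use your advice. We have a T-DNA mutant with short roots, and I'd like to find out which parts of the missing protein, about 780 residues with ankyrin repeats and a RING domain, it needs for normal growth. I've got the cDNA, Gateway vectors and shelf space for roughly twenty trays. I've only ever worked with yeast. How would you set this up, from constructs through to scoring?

I'd transform homozygous mutants with five constructs: full-length, empty vector, ankyrin deletion, RING deletion and a RING zinc ligand point mutant. Allow about eight months.

- Cut between predicted domains and remove each whole, since a leftover piece can disable the protein and make a dispensable domain look essential. Use about 2 kb of native promoter (or UBQ10) and a GFP tag, adding an untagged full-length control. Choose a marker the T-DNA line lacks, ideally seed fluorescence.
- Floral dip about ten plants per construct using Agrobacterium GV3101 in 5% sucrose with 0.02% Silwet L-77. Dip heterozygotes if mutants are poorly fertile.
- Unlike yeast transformants, lines vary widely, so keep 10 to 15 independent T1s each and choose three or more segregating 3:1 in T2.
- Grow 20 transgenic seedlings per line vertically on half-strength MS without antibiotics, beside wild type and mutant. Measure roots at seven days in Fiji, treating lines as replicates.

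Confirm protein expression before trusting any failure to rescue, remembering that a normal band doesn't prove correct folding.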